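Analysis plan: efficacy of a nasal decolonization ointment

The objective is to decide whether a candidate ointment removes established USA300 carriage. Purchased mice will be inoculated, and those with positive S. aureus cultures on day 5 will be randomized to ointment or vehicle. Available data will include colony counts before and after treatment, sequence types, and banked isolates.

Randomization will require confirmed inoculum. Purchased mice may yield only their own S. aureus, which can be ST8 like USA300, so culture and MLST could admit animals that USA300 never colonized. Because this risk is poorly quantified, every shipment will undergo nasal and fecal screening before inoculation, and carrier cages will be removed. Before and after treatment, we will spa-type several colonies per mouse against the stock and resident isolates, comparing genomes if those share a type. Efficacy will be calculated from total CFU multiplied by the fraction matching the stock.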